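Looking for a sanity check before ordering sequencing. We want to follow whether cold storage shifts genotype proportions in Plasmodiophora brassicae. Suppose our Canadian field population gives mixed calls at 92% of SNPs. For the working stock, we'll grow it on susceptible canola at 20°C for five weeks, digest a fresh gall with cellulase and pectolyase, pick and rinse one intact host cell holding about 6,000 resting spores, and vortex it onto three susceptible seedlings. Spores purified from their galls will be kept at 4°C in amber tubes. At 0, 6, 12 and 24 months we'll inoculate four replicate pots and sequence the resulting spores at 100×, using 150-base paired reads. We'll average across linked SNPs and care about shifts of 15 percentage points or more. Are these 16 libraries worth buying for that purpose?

Sequencing depth looks adequate. At 100×, read sampling gives a standard error of at most five percentage points per SNP, and averaging across linked sites and four pots should reduce it. Short reads limit haplotype reconstruction but can still track allele frequencies. Passage through plants adds noise and means the readout reflects spores that remain infective, which is a sensible measure of storage effects, with replicate pots to estimate the scatter.

The larger question is whether the stored stock will contain a mixture to follow. The 92% mixed calls describe the field population, whereas the stock descends from one host cell. Picking a single cell is suited to narrowing a population toward an isolate, and this experiment needs diversity preserved. Its 6,000 spores are not 6,000 independent draws from the field, since they formed from plasmodia multiplying within that cell, possibly from very few founders. Rinsing removes outside spores, and passage through three seedlings cannot restore lost genotypes.

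That does not establish that the stock would be clonal. Multiple infections, fusion and recombination could leave several genotypes in one cell, and the field data cannot show how they are distributed among cells. However, if one genotype dominated, two years of flat frequencies would say nothing about storage. Even a mixed cell might omit the genotypes most sensitive to cold. Nothing in the stated aim requires accepting that risk.

The libraries are therefore not worth committing to as planned, a judgment that holds with high confidence even though the cell's diversity is unknown. Make the stock from many pooled galls of the field population instead, and sequence the four time-zero libraries first. Buy the remaining twelve once those show reproducible, intermediate allele frequencies at which a 15-point shift could be resolved.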